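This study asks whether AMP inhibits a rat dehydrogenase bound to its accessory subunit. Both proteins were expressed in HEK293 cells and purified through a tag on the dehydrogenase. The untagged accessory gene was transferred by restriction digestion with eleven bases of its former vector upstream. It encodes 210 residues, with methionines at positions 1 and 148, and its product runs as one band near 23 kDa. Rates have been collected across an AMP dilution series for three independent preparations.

Analyze the titrations as usual, using the existing construct. Normalize rates to the AMP-free control, fit each preparation separately where inhibition appears, and report a flat response as no detectable inhibition over the tested range.

Leftover upstream bases are a concern when an early internal methionine allows a slightly shortened, unregulated subunit to pass for the intact one. Here the next methionine is residue 148. Starting there would remove about 16 kDa, which the observed band excludes. No recloning or deletion control is needed before interpreting the rates.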